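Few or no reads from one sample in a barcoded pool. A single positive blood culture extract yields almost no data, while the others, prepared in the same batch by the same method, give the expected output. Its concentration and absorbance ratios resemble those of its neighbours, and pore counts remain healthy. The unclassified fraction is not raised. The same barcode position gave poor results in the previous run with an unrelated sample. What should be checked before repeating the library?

Suspect the barcode reagent first, because the failure has followed one position across unrelated samples. An empty, evaporated or degraded well would leave that DNA without a usable adapter attachment site, so it would go unsequenced rather than appear as unclassified.

Spin down the plate or tube and compare its volume and seal with its neighbours. Check whether both runs used the same plate and whether a single-use well had already been pierced. If a multichannel pipette or robot was used, check delivery from that channel.

Also confirm that the sample sheet and kit selection match the barcode actually added. Demultiplex without the sample sheet and look for reads under an unexpected barcode, or for the missing organism within another sample. This may recover the data without further bench work.

The decisive test is a small swap: prepare the affected extract with a proven barcode, and good control DNA with the suspect one. Both can join the next run. If the control fails, retire that barcode and report the lot to the supplier. If the extract fails again, remeasure it by Qubit and bead clean or re-extract it, since inhibitors such as SPS from the bottle can escape absorbance checks.

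If the result is urgent, simply repeat the existing extract with a different barcode, using a washed flow cell if enough pores remain.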